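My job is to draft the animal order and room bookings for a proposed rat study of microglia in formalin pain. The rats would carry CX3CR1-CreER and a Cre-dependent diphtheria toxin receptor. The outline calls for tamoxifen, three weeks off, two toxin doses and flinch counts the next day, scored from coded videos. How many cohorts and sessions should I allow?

Observer bias is the obvious worry, but the coded videos deal with it.

What bothers me is that one marker will choose the cells in a species where I haven't seen its reach mapped. Anything else expressing it will be lumped in with the target. I remember that dendritic cells sorted from marrow cultures include precursors with the same surface markers, and get credited with those precursors' heavy antigen uptake.

In the equivalent mice, three weeks off fails to protect dorsal root ganglion macrophages, which can promote pain. If rats are alike, every next-day cohort could overstate the microglial effect, however many I order.

Mice offer a window three days after the last dose, with ganglion macrophages restored and spinal microglia still depleted. I can only suspect that rats do, so I'll budget a histology pilot first, with about six animals each before toxin and on days 2, 3 and 4. I'll pencil in day 3, then confirm the earliest day with normal ganglion and paw skin counts and a depleted cord, if one exists. I'll stain all three tissues from the behavioural rats too, since a drop limited to the second phase wouldn't tell me which cells were missing.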